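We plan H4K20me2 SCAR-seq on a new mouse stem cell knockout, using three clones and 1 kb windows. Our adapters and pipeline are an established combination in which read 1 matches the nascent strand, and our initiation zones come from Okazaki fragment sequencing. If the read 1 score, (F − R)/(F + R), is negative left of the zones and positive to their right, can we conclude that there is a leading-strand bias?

You would be naming a physical strand from the direction of a read. That goes wrong when the counted read represents the complement of the molecule, because the whole profile flips while looking just as convincing. This is reported, without an explanation, for IDT xGen UDI-UMI adapters, where the score has to become (R − F)/(R + F).

In your workflow, however, read 1 is known to match the nascent strand, so F really does count nascent forward fragments. Keep (F − R)/(F + R) and average around the initiation zones as planned. The pattern you describe would mean that parental histones favour the leading strand.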